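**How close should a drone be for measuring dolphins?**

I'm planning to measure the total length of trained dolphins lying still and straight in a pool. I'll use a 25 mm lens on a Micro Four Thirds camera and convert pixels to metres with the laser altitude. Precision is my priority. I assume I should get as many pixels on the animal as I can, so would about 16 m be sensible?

**Best answer:** You'll get better precision at 40–50 m. For your equipment and pose, random error is roughly 1% up there and 2–3% at 16 m, despite the extra pixels. The difference probably comes from errors in measured altitude. Any percentage error in altitude passes straight into length, and the same miss in centimetres is a smaller percentage of a greater height. Average accuracy suffers little, if at all, from going higher. Calibrate your lens, correct the range for tilt if the laser is fixed to the drone, and hover at about 45 m.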